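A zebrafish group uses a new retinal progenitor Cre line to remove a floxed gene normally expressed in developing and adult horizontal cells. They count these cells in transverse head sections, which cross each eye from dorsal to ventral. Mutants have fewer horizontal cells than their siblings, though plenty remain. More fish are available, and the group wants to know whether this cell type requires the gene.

**1. How do counts like these come about?**

Each progenitor either recombines or escapes, and its descendants inherit that state. A section therefore samples a mixture. For a cell-autonomous effect, observed loss is roughly true loss times the fraction recombined. If half the cells escape, an essential gene produces only about a halving.

**2. Where should the group count?**

They should count wherever deletion is complete, which their usual plane may miss. In mice, Rx-cre can delete fully in nasal retina but patchily elsewhere, calling for nasotemporal sections and separate nasal counts. That pattern comes from one colony and cannot be assumed for a fish driver. The group should record each eye's side and orientation, map target protein in wholemounts, and choose regions by deletion alone. They then compare the best-deleted region with the same position in siblings and report other regions separately.

**3. What can the remaining horizontal cells reveal?**

Co-staining shows whether they still make the target protein. Those that do escaped recombination. Those that lack it demonstrate persistence without the protein.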